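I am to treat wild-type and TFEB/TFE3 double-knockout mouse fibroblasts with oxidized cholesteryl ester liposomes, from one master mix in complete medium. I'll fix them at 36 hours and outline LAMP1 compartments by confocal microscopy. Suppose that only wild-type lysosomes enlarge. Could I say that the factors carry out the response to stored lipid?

I would be assuming that everything before the response still works. Yet parts serve several purposes, and one lesion can interrupt a chain twice. I remember a mutation in the viral protein Rev that overstates the need for self-association in RNA export, because it also puts Rev in the wrong compartment.

My lipid could be in the wrong place too, still in the medium, and I'd be calling undosed cells protected.

These knockouts can take up less even when fed, probably from reduced pinocytosis. Others' results conflict, so I need my own measurement. I'll titrate both lines, going higher in the knockout, then wash and measure cholesterol gain over vehicle per milligram of protein, including early times. I'll make the claim only if enlargement still differs at doses giving matched loads.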